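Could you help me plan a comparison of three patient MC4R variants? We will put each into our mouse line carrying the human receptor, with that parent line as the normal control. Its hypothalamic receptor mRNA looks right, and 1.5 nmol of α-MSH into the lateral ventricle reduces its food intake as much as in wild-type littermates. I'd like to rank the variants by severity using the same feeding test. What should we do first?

First recheck the parent line, because every ranking depends on it. At 1.5 nmol, a weakened receptor can still suppress feeding fully, so both your control and your milder variants could pass as normal. Even 200 pmol can conceal a human MC4R deficit that shows near 40 pmol.

Those amounts rest on limited evidence, so pilot α-MSH in wild-type littermates in three- to fivefold steps. Take the smallest reliably effective dose and pair it with five times as much. A reasonable start is vehicle, 40 pmol and 200 pmol, each in 2 µL. Inject two hours before darkness, express five-hour intake relative to each mouse's baseline, and test the genotype-by-dose interaction. Compare body weights as well.

If the parent line lags only at the lower dose, it has reduced sensitivity before you add any variant, and you cannot call it normal. Find its own lowest effective dose and compare the variants against it there and fivefold higher. If parent and wild-type mice respond maximally throughout, go lower before accepting them as equivalent.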